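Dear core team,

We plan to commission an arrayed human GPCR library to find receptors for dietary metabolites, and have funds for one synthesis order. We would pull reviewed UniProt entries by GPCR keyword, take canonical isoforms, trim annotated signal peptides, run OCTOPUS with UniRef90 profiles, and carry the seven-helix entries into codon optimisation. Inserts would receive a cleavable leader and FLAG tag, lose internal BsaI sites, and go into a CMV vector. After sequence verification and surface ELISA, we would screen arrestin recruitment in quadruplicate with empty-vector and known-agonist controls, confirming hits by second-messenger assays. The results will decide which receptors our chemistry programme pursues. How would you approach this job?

With only one synthesis order, we should look hardest at losses that later checks cannot reveal. A receptor that expresses badly shows up in the ELISA, whereas one that was never ordered leaves no trace.

Picture a receptor threading into the ER membrane. Its helices need not all be strongly hydrophobic, because some are stabilised by packing against their neighbours. The seventh, in particular, often carries polar residues and a proline kink needed for activation. The cell folds this successfully, but OCTOPUS must infer topology from sequence profiles and can miss that helix, merge two, or count an extra hydrophobic segment. A real GPCR then comes back with six or eight helices and is discarded. Results on how often predictors make such mistakes are mixed from one GPCR set to another. UniRef90 profiles help, but relatives share these features, so we could lose clusters of related receptors, including metabolite sensors.

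The construct itself looks less troubling. Trimming native signal peptides avoids counting them as helices, and the replacement leader directs the protein to the ER. Synonymous BsaI removal leaves its sequence intact. Many olfactory and taste receptors may stall inside the cell, but the ELISA will mark those as untested. At the surface, some receptors will recruit arrestin weakly, which limits what a negative means without undermining hits confirmed by second messengers.

I am fairly confident that the seven-helix filter risks silently excluding useful receptors, although we cannot say how many without seeing its output. We would make one change: let curated GPCR membership decide inclusion, reconciling the UniProt list with GPCRdb or IUPHAR and using OCTOPUS only to flag entries for inspection. An unexpected helix count would lead to exclusion only if annotation or structure showed a fragment or a non-receptor. Synthesis and screening can then proceed as you describe.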